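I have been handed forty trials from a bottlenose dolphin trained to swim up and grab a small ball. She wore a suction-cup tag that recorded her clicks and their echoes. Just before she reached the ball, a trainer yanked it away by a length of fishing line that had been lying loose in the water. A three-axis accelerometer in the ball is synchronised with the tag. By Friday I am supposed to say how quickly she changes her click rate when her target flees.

First I need to take time zero from her own echoes, at the moment the range to the ball stops falling and starts rising. The accelerometer will fire earlier, while the line tightens and the ball swivels to face the pull. A swivelling sphere returns nearly the same echo, so she probably has nothing to react to yet. That stage can last around 100 ms, and counting it could double my answer.

To see the turn, I will bandpass the audio to her click band, take the Hilbert envelope and cut a segment after every click. Each segment becomes a column in decibels, placed at its click time and as wide as its inter-click interval (ICI). Range is sound speed × echo delay / 2.

Wherever the ball outran her, this echogram should show a sharp V. I will pick its apex by hand, which is good to about 10 ms, and drop gradual or obscured turns.

Then I will compute the proportion of ICI changes that are positive in 50 ms bins, out to 500 ms either side of zero. For chance, I will make 1,000 random trial pairings, applying one trial's delay from buzz start to apex to the other's buzz. The first bin after zero that beats chance is her latency.

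The accelerometer gives me pull strength: remove gravity, then take the root mean square over the 500 ms after the first transient. Harder pulls tend to bring large responses sooner, so my figure will describe fast escapes.

Before Friday I should also measure the sensor's lead on this rig and confirm that echo strength and slope hold steady during it, since I am only inferring that she misses that motion. The apex comes slightly after the ball starts travelling and can understate latency. If turns look rounded, or responses appear at or before zero, I will report latency from the first slope change too.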